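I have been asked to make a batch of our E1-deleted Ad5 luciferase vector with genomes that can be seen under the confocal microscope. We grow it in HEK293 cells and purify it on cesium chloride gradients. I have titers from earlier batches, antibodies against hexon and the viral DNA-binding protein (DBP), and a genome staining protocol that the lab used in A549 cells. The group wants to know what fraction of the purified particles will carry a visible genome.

First I must choose a nucleoside that works in HEK293, and that means 5-vinyl-2′-deoxyuridine (VdU). Our A549 protocol uses ethynyl-deoxycytidine (EdC), which fails to label viral DNA usefully in HEK293 or HER911 even while the vector replicates. I would probably purify a batch with almost no signal, and neither fresh copper reagents nor opened capsids could reveal a label that never went in.

I also need acridine orange–6-methyl-tetrazine (AO-6MT). It intercalates into DNA, which greatly speeds its copper-free reaction with VdU. I cannot count on an ordinary tetrazine dye to show anything.

Before committing flasks, I will infect our HEK293 cells on coverslips and give VdU from 16 to 20 hours after infection, at several concentrations up to 50 µM. I will fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10, and permeabilize in 0.5% Triton X-100 for 5. DBP gets a far-red secondary, since the probe occupies the green channel. Then comes fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

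I want signal that coincides with DBP and exceeds that of infected cells given probe without VdU. Dark compartments alongside a stained positive control would suggest failed incorporation. Progeny still form at 50 µM, but I will check our infectious yield against unlabeled cultures.

For the batch itself, VdU goes in at 4 hours and stays until harvest, because DNA made late is preferentially packaged. I will bind purified particles to polylysine coverslips, fix, quench, immunostain hexon in far-red, and apply AO-6MT as before. No heating is needed to open them.

Unlabeled particles, stained identically, will set my threshold. The number I report is the count of probe-positive hexon spots divided by all hexon spots, and I will promise no percentage before measuring it.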